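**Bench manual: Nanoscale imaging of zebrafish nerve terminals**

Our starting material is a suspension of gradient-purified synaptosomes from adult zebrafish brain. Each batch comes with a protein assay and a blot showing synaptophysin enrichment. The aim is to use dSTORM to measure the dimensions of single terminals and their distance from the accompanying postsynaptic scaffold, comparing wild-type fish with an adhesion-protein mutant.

Unrelated particles that stick together in suspension can look like one large terminal or a complete synapse. Formaldehyde promotes this even when used briefly on ice and followed by glycine, and size filters miss the small pairs. Fix with ethylene glycol bis(succinimidyl succinate), abbreviated EGS. Evidence for its better dispersion is qualitative and comes from crude mouse preparations, so fish material needs the checks below.

1. Coat ethanol-rinsed coverslips with 1% 3-aminopropyltriethoxysilane for 20 minutes at 60°C, rinse three times in water, and dry. This makes the surface positively charged.
2. Take up the synaptosomes in ice-cold PBS and disperse them with one passage through a 27-gauge needle. Exclude Tris and other amines, which consume EGS. Limit pelleting and waiting, because unfixed particles aggregate too.
3. Dissolve EGS freshly at 100 mM (45.6 mg/mL) in dry DMSO, since it is poorly soluble in water.
4. Dilute it into the sample to 2–2.5 mM and allow 10 minutes for stable bonds to form with amines.
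5. Add glycine, pH 7.0, to 50 mM for 30 minutes at 4°C. This permanently inactivates the remaining reactive groups.
6. Rest the suspension on the coverslips for one hour, then rinse twice with PBS. The negatively charged particles bind unaided, so neither centrifuge nor crosslink them onto the surface.
7. Apply 0.05% Triton X-100 for 10 minutes to admit antibodies, then block and stain. Validate each antibody on EGS-fixed fish material.
8. Compare fixed and unfixed aliquots in brightfield at equal density. Larger fixed particles point to clumping during fixation.
9. Plate a dilution series and select a sparse loading. Pairing that rises with loading suggests chance neighbors.
10. Before accepting any pairing measurements, mix two separately dyed aliquots and carry them through the whole procedure. Particles with both colors suggest aggregates, which the previous two checks cannot exclude.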